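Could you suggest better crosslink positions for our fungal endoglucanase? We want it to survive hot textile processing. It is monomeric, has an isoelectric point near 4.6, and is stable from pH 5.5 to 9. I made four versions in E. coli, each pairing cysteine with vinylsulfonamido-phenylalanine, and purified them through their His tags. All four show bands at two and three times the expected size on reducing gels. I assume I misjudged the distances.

Your distances may be fine. This chemistry can give linked chains when tagged proteins are purified on nickel, so retest the same designs without the tag first.

Terminate each gene with TAA just upstream of a C-terminal tag, or delete an N-terminal one. A protease cannot be relied on to rescue chains that have already joined.

Your enzyme is acidic, so try Q Sepharose in low-salt buffer around pH 6.5, eluting with increasing NaCl. Watch for truncation products when pooling. Hold the pool near pH 8.5 overnight, then move it into neutral buffer.

Only then should you quantify monomer and dimer against the unstapled enzyme. Your linkage is mass-neutral, so probe with iodoacetamide and look for an extra 57 Da per unreacted cysteine. Vinylsulfonamide can leave about half the protein open at a sound site. If closure is partial, substitute chloroacetamido-phenylalanine before relocating anything. Finish with melting curves and cellulose hydrolysis assays.

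This advice rests on limited experience with myoglobin, and the cause is unsettled. If your enzyme proves awkward to purify untagged, compare both routes on one design.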